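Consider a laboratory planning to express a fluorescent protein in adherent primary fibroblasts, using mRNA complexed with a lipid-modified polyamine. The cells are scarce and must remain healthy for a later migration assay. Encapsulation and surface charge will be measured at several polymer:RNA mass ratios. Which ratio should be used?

Most people would choose the least polymer that passes both checks. However, C14-PEI at ratio 4 binds nearly all RNA and reads about +40 mV while forming micron-sized aggregates. In adherent lung cancer lines, it is brighter and more toxic than ratio 8. Fibroblasts and other carriers need separate assessment. At fixed RNA dose, test the lowest fully binding ratio, double it and quadruple it, measuring viability, expression and diameter in buffer and medium. If low ratios give larger, harsher particles, add polymer before trying acidic mixing, which costs C14-PEI more expression.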